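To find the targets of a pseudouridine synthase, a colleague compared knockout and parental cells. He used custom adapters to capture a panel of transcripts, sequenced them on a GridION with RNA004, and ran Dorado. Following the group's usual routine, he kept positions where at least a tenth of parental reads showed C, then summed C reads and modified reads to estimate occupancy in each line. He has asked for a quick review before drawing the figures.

On RNA004, a real pseudouridine is usually basecalled as U, and its evidence lies in Dorado's modification call. Targeted capture and a different instrument do not change that. His entry requirement, which suited RNA002, may thus have eliminated fully modified targets before the knockout was even considered. His sum introduces a second problem, because C reads from variants or misalignment inflate occupancy.

He should return to the unfiltered positions and exclude genomic variants. In each line, he needs at least 20 reference-matching reads with a modified or canonical classification, from which he takes the modified fraction. From this he should subtract the false-positive rate of the same centred 9-mer, measured on unmodified in vitro transcripts of the panel under identical settings. Parental sites reaching 20% can then be ranked and compared with the knockout.

The figures should show a site as high confidence only where independent evidence, such as chemical mapping in these cells, supports it. Since reports from other laboratories are mixed, I would also have him sequence modified and unmodified oligonucleotides matching his leading targets.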